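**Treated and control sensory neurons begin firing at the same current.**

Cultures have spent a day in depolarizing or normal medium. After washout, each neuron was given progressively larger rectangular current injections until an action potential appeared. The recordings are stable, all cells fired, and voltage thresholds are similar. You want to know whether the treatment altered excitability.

Reporting "no effect" may miss a real decline. A sudden stimulus probably recruits sodium channels before they inactivate, so one spike survives even when sustained firing is lost.

Test each neuron from −60 mV with both steps and 1 s ramps. Increase ramp peaks by 10 pA up to 1 nA (human cells: 100 pA up to 10 nA). Make the minimum effective ramp and the proportion firing your main outcomes. Retain ramp failures, censored at the ceiling, provided they spike to steps. Extend steps to four times the first effective current, counting spikes.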